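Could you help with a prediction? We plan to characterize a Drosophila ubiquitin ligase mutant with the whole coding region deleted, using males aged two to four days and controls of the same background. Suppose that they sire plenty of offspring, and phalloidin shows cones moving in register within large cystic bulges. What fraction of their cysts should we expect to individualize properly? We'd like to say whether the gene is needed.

Most people would ask whether residual protein explains such a mild picture, but your complete deletion disposes of that.

I'm more concerned that your tests ask less of the system than your conclusion does. When a partly working process can clear the bar, the results make it look fully functional. Cell biologists meet this with the P2X7 receptor, where uptake of a small dye suggests that a large pore has opened, even in cells that exclude a bigger dye.

Cone movement is your small dye. Cones can traverse a cyst without enclosing its spermatids or expelling their cytoplasm, and neighbouring cysts can provide enough sperm for mating. You would tend to overestimate success and might call a contributing gene dispensable.

So I can't give you a fraction from those observations. It could be nearly all, but the same appearance is compatible with only about half. That figure rests on little material, and nobody should treat it as typical.

To find out, examine cross-sections by transmission electron microscopy. Restrict scoring to mature cysts, centrally placed and with electron-dense major mitochondrial derivatives. Ask whether each of the 64 spermatids has its own membrane, and then, as a separate score, whether excess cytoplasm remains. Use several males, since even thirty flawless cysts leave room for a failure rate of about 10%, or more if failures cluster. Decide your margin first, and write "normal" only if both scores match controls within it.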